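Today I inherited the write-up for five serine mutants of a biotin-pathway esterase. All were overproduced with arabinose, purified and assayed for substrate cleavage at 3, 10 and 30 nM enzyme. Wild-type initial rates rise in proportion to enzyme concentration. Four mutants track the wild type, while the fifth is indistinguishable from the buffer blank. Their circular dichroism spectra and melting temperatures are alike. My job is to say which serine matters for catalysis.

I'd worry about induction if the readout were biotin-free growth, where excess crippled enzyme can supply the trace that cells need. One assay with enough enzyme to exhaust the substrate could mislead me similarly. These rates, though, come from matched, low concentrations in the proportional range, so the arabinose only helped us make protein. I can compare them directly. I'll subtract the blank, divide by enzyme concentration and normalize to the wild type. The fifth mutant appears folded, so I'll name its serine as the catalytic candidate and report its activity as below detection.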